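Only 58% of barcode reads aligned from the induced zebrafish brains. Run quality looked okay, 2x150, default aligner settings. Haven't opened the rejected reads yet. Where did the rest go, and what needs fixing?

Most likely the aligner is rejecting heavily edited barcodes, assuming these are CRISPR arrays, because default settings handle large deletions poorly. That would underestimate editing, so hold off on counting clones.

Pull the unmapped reads with samtools view -f 4 and inspect the 20 commonest sequences. Correct flanks with a missing middle indicate deletions. Primers running straight into adapter indicate dimers, which need a tighter bead cleanup that still retains short alleles. Unrelated sequence suggests off-target PCR or PhiX, which BLAST will identify. Good alignment in an uninduced control would also implicate editing.

For deletions, trim adapters, since short alleles read through into them, merge pairs and realign with CRISPResso2, lowering its minimum alignment score, or a global aligner with cheap gap extension. Keep unmerged pairs, as long alleles may not overlap. Some alleles may remain too short to map, especially if you induced with many heat pulses, which favors large deletions, so report that fraction. You probably won't need to resequence.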